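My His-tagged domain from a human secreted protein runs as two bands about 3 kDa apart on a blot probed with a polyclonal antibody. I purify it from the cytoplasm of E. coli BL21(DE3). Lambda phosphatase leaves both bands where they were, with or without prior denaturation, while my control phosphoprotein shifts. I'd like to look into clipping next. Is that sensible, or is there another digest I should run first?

The usual approach is to move on when active phosphatase leaves a doublet unchanged, and its weakness is that an N-glycoprotein's bands sometimes merge only when phosphatase follows PNGase F. That concern requires N-glycans. Your domain comes from BL21(DE3), which does not add them, whatever the human protein normally carries. A combined digest would tell you nothing more, so go ahead and investigate clipping.

Lyse some fresh cells directly in hot SDS sample buffer, and run them beside your usual preparation and one kept cold with protease inhibitors. A lower band that accumulates during handling suggests proteolysis after lysis. Probe a duplicate blot for the His tag to see whether the smaller form has lost the tagged end.

Then obtain intact masses and compare them with possible truncations of your construct. If the missing piece is N-terminal, consider an internal translation start as well as cleavage. Report that phosphatase did not alter mobility, since a gel cannot exclude phosphate that resists removal or produces no shift.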